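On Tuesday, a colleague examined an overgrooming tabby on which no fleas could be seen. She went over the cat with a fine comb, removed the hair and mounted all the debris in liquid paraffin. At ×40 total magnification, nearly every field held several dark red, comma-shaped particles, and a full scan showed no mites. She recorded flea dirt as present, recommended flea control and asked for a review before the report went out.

Confirming the particles' colour and shape is the decisive step, and she did it. Microscopy falls short when flea dirt is so scarce that a fragment or two can escape notice, particularly in dog brushings. That is when half the dry sample should go onto wet blotting paper to reveal blood halos. Her slide had characteristic particles in nearly every field, so there was no hidden trace to recover. Even a negative paper test would not overturn this finding. The report can go out unchanged, and flea control should begin.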